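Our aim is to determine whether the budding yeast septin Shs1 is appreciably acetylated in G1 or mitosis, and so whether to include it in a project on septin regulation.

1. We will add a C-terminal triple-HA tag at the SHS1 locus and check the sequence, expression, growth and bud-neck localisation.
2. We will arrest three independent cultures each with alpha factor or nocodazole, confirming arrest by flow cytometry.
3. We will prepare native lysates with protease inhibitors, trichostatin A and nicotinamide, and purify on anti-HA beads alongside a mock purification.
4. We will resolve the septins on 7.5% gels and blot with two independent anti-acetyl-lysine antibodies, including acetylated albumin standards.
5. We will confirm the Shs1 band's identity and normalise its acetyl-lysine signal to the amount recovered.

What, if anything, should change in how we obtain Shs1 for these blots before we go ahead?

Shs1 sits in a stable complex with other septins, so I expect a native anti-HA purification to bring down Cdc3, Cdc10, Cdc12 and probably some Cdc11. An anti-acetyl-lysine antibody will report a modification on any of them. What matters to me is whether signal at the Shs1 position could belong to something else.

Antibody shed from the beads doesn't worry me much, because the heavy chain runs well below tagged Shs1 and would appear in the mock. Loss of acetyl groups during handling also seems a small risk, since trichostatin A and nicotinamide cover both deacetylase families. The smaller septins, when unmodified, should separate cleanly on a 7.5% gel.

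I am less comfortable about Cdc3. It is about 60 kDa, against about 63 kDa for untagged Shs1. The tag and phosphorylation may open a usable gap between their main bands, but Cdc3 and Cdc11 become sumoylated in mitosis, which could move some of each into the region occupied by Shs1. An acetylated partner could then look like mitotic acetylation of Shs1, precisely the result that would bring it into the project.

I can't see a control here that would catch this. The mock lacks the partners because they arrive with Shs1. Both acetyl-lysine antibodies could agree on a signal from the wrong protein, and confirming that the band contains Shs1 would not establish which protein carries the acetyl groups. So the band assignment needs care. But what about the opposite error, a blank lane that wrongly removes Shs1 from the project? Every molecule I examine would carry about thirty extra residues on its tail, which could hinder recognition by an acetyltransferase. Growth would hardly reveal that, since Shs1 is dispensable in common strains, and a poorly acetylated protein might still reach the bud neck. I don't know that the tag interferes, but every planned control could pass if it did.

The stable complex lets me avoid that risk. I would leave Shs1 untagged, put GFP on Cdc11, and purify the septins natively on anti-GFP beads with the same inhibitors. I would then read acetylation at the untagged Shs1 band, normalised to its amount on a parallel silver stain. To address overlap, I would run the same purification from an arrested shs1Δ strain alongside, checking that the band and its signal disappear and that Cdc3, the bait and their modified forms run elsewhere.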